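Yeast raised on ethanol drives its ADH2 promoter hard. Let it exhaust glucose in minimal medium and turn to its own ethanol, and that promoter is feeble, possibly because protein synthesis is limited by then. The fuel is the same.

Or take rat visceral fat in a dish. Angiotensin II turns down one of its genes if the tissue was collected at midday, but apparently not at lights-on, probably for want of a relay protein. Both systems remember where they have been.

Now here is a choice for you.

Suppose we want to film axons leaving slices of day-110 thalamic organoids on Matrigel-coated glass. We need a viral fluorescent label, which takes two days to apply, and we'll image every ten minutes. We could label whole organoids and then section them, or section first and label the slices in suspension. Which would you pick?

Notice that the order changes what the tissue experiences just before its test, and such experience lingers. Our counterpart of the glucose or the collection hour is two days spent cut and floating. Mature brain organoid slices held for days can fail to stick to glass, perhaps because they heal. I suspect thalamic slices would too, leaving us nothing to film.

So label whole organoids, starting 48 hours ahead. Cut on plating day, rest the slices for 1–3 hours, and plate. Accept a dead core, which should drop out of a living ring. If you ever need the other order, first compare attachment both ways within one batch.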